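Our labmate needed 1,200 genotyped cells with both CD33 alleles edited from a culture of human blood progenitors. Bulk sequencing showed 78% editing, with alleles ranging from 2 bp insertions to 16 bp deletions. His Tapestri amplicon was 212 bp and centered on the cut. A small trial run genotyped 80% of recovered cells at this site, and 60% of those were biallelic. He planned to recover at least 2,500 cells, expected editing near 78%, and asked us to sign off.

His plan is sound. Bulk editing becomes a poor forecast when a sizable share of the edits are deletions longer than about 40 bp, because a short single-cell amplicon can under-report them despite intact primer sites. One would then plan on the small-indel frequency alone. His largest deletion is 16 bp, so that concern does not arise, and the usual calculation applies.

First, read the inputs from the bulk allele table. The edited fraction E is 0.78, and the share L of edited reads with long deletions is zero.

Second, work out the smallest product. Subtracting 16 from 212 leaves 196 bp. That lies within the normal panel range of about 190 to 295 bp and comfortably above the provisional 170 bp level at which recovery would be in doubt. He can keep the amplicon.

Third, set the expected allele-level rate. All his observed edits are small indels, so E × (1 − L) is simply 78%. Lowering that figure would only lead him to spend cells and sequencing he does not need.

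Fourth, use the trial run for ordinary quality control. He should confirm that its edited allele fraction and indel sizes resemble the bulk data and that depth per cell is adequate. The comparison must be between alleles in both assays, since the percentage of cells carrying any edit is a different quantity.

Fifth, divide the required cells by the measured biallelic fraction and the genotyping rate. This gives 1,200 / (0.60 × 0.80) = 2,500 recovered cells, as he calculated. That number meets the goal on average, so he should add his customary margin for run-to-run variation and load enough cells to allow for the instrument's capture rate.

He can proceed with the standard filters and interpret the zygosity calls with the usual allowance for allele dropout.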